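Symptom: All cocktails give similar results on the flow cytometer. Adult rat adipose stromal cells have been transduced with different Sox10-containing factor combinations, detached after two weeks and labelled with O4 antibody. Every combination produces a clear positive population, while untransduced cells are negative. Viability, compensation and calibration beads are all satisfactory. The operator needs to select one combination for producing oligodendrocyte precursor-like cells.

**Likely cause:** The gate is probably detecting the ingredient that all the cocktails share. Sox10 is sufficient for O4 expression and cell division, even when conversion stays incomplete. Two weeks also precedes the first converted cells, which emerge at three to four weeks.

**Check:** Run Sox10-only and vector-only samples. A large O4 population with Sox10 alone disqualifies that marker for ranking. The overcount has not been quantified, so no correction factor is available.

**Remedy:** Change both the marker and the harvest date. Use myelin-associated glycoprotein (MAG), which the starting cells lack and converting cells express unusually early. Adding O1, CNPase, MBP or MOG to the panel will not help, because untreated stroma already expresses them.

Detachment destroys the branching you need to see, so fix adherent sister wells at about four and six weeks. Stain MAG and nuclei, set the cutoff from vector-only wells, and image each well completely. Score 100 × MAG-positive cells with a small soma and branched processes / intact nuclei. Select the combination furthest above Sox10 alone, then confirm axon ensheathment in neuronal coculture.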